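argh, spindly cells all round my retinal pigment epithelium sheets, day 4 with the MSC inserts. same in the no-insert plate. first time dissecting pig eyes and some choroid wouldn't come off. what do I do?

Those are most likely choroidal fibroblasts growing out of the bits that wouldn't come off, which is very common in a first dissection. Since the no-insert plate has them too, the MSCs aren't the source. The other real possibility is RPE cells at the sheet edges turning spindly as they migrate.

Look under brightfield today. Unpigmented cells fanning out from attached tissue suggest fibroblasts, whereas a gradual change from cobblestone to elongated, pigmented cells suggests RPE, although choroidal melanocytes are pigmented too. To confirm, stain a spare well for pan-cytokeratin, which marks RPE but not fibroblasts. Vimentin won't separate them.

If they're fibroblasts, scrape away the outgrowth and rinse, or move the cleanest sheets to fresh coated wells. They tend to return, so treat this batch as a pilot and order more eyes for the MSC comparison.

For the next prep:

- Keep the eyes on ice and dissect within a few hours of collection.
- Remove the retina and leave the choroid anchored in the eyecup. Fill it with warm 0.25% trypsin-EDTA for about 30 minutes at 37°C, or use dispase if you need intact sheets.
- Release the RPE by gentle pipetting. If it resists, digest longer, because scraping tears Bruch's membrane and lets fibroblasts out.
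- Let the sheets settle by gravity through two or three washes to leave single cells behind, and reject any with choroid attached.
- Plate densely on laminin in 10% serum, then drop to about 1% once well attached. This slows fibroblasts and is also the fix if the cells turn out to be RPE.

Keep each eye in separate wells so one bad dissection can't spoil the rest. If clean sheets remain difficult, seed dissociated RPE densely and let it form a cobblestone monolayer before adding the inserts.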